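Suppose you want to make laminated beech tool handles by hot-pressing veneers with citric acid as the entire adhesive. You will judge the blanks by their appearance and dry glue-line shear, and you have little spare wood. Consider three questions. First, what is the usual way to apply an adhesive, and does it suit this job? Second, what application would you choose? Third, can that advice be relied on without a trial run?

1. Most people would coat both mating faces. In poplar, however, two equally treated faces delaminate severely. This rests on a brief observation, and whether placement or total acid causes it is unknown.
2. Start with about 134 g/m² of 50% solution on one face per joint, leaving its partner bare.
3. You can rely on that coat bonding poplar, but neither the rule nor the dose is established for beech. Press one-face and two-face trials identically, and compare delamination and dry shear. Use one face unless two bond equally well.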